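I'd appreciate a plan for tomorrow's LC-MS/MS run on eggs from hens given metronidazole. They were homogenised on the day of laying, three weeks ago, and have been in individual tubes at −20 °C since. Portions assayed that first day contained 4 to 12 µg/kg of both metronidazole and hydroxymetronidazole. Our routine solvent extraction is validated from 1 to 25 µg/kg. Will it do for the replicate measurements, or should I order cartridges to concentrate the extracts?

Your routine extraction will do. Extra concentration becomes necessary when residues start near the quantification limit or fall towards it while waiting, as can happen when eggs spend weeks in a refrigerator and lose most of both compounds. Your tubes went to −20 °C on the day of laying, and three weeks is within the month for which both are expected to hold at that temperature. Plan around the original 4 to 12 µg/kg.

1. Prepare fresh matrix-matched standards at 1, 2, 5, 10, 15 and 25 µg/kg.
2. Thaw only the tubes you need, mix them well, add your internal standards and extract promptly.
3. Include blank egg and spiked controls, and apply your normal criteria for retention time, ion ratios and recovery.
4. Report the concentrations as measured, together with the storage time and temperature.

Your lowest sample should be about four times the quantification limit, and your highest sits comfortably below the top standard. There is no reason to buy cartridges or extend the curve downward for this run.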